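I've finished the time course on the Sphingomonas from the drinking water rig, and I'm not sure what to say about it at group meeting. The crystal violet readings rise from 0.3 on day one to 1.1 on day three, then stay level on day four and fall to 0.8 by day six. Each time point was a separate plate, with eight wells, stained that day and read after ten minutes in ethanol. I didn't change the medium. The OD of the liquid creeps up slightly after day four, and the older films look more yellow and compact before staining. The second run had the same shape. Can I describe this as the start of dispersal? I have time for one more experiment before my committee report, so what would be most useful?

You can raise dispersal as a possibility, but these data don't establish it. I'd say, "Ethanol-extractable crystal violet peaked on days three to four and fell by about a quarter by day six in two runs, consistent with dispersal or detachment as the medium aged." Six days without feeding makes starvation a likely trigger, and that could cause either active departure or death and sloughing. The rising OD could also reflect planktonic growth or evaporation.

The change in appearance suggests one other explanation. Compact films may take up or release crystal violet less readily, so ten minutes in ethanol could underestimate the older ones, and that bias would repeat in every run. The yellow is probably just normal Sphingomonas pigment. If you still have the plates, look against a white background for more purple left behind in the late wells.

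For your last experiment, I'd repeat days three to six with viable counts of both attached and free cells, comparing unchanged medium with gentle daily replacement. Use three independent cultures, fill the outer wells with water, and set up separate wells for staining and counting. At each time point, collect the liquid, rinse, then scrape and thoroughly vortex the film, and plate both fractions on R2A. Read the stained wells with ethanol as before, then drain them all, including blanks, add the same volume of 10% acetic acid for an hour, read at 570 nm and check that they clear. Absorbance depends on the solvent, so use dye standards in each to convert the readings to amounts before adding them. On days four and six, also put fresh medium or buffer on a few rinsed films for an hour and look at what comes off under phase contrast.

In the unfed wells, falling attached counts with rising free counts and mostly single released cells would support dispersal, whereas flakes would suggest sloughing. Falling counts in both fractions would point to death or loss of culturability. Steady attached counts would suggest matrix loss or, if the decline disappears once both extracts are included, a staining artefact. If feeding prevents the drop, you can tell the committee that it depends on nutrient depletion or waste accumulation, which is a useful result whichever mechanism is responsible.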